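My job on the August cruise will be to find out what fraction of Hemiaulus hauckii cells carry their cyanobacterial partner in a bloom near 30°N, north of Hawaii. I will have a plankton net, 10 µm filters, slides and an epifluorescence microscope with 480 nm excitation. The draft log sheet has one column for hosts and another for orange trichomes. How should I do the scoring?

I should gently crush live cells on glass at sea, tease their contents apart, and look for trichomes with heterocysts, whatever their colour. I'll use transmitted light and fluorescence optics that pass red.

Informal observations of these blooms show that the symbiont can fluoresce red and be invisible on filters, even with nearly every host occupied. Most intact cells hide it on glass too. Orange symbionts in other diatoms wouldn't validate my zeros. I'll take prevalence from crushed cells, calling one negative only after dispersing its contents.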